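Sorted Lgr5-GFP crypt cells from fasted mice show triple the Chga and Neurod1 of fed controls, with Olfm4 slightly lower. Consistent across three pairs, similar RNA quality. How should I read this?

I'd read it first as more enteroendocrine cells in your GFP gate. Their precursors retain GFP, some express Lgr5, and Chga is so abundant in them that a few extra could triple it while barely diluting Olfm4. Fasting could alter either their numbers or which cells fall in the gate.

Compare the GFP profiles, and check Chgb, Tph1 and gut hormone genes, whose rise would suggest differentiated cells. Then re-sort only GFP-high singlets with identical gates, excluding CD24-high cells, and repeat by qPCR.

To settle it, stain sections for GFP, CHGA and OLFM4. More CHGA-positive cells per crypt means a real population shift, unchanged counts point to the sort, and endocrine markers within OLFM4-positive base cells would support a change in the stem cells themselves.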